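Dear Mira,

Retrograde tracing is meant to sort cortical neurons by where their axons go. You inject a descending pathway and see which cell bodies fill. Small injections miss the earliest-born neurons, however, and if all unfilled cells are counted as projecting within the forebrain, the apparent birth order can reverse.

Transfection offers a companion case. Give cells several plasmids at once, and many express only a subset. Nobody knows why, and adding DNA doesn't rescue lipid delivery. You have to score each plasmid separately. Both methods get credit for a completeness that they lack, which brings me to your cultures.

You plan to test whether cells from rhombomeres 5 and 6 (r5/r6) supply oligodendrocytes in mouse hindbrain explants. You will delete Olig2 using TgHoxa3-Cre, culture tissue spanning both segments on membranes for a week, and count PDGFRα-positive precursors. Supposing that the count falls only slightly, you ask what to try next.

That comparison presumes that every progenitor in the territory loses the gene. Any that escape can divide and fill the vacancies, making the source look unimportant. They would be your counterpart of the unfilled neurons, and two copies of the transgene may help as little as extra plasmid, since this gap is regional.

TgHoxa3-Cre reaches r5 and rostral r6 but spares caudal r6. That is known from work on neurons, so I only suspect that it would explain your glia. Try MafB-Cre, which reaches all of r6. First cross both lines and Egr2-Cre, an r3 and r5 marker, to one reporter, and verify their boundaries at embryonic day 11.5. Then repeat the deletion, scoring surviving precursors individually for reporter and Olig2. If caudal r6 was supplying them, MafB-Cre may deepen the loss, but reporter-positive survivors lacking Olig2 would point instead to compensation by Olig1, which can sustain these precursors in the hindbrain.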